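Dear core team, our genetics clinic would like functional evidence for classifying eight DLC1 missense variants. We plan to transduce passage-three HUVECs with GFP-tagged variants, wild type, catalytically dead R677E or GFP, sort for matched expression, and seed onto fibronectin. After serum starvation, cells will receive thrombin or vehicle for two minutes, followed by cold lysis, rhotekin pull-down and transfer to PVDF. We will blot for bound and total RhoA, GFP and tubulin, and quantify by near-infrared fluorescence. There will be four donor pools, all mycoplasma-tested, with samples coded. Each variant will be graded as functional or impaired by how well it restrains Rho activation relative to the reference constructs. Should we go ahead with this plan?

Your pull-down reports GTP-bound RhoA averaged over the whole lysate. Grading depends on wild-type DLC1 lowering that average clearly relative to R677E and GFP. Matched expression, coded samples and four donor pools make the comparison fair, but what shows that there will be a difference to measure? DLC1 associates with focal adhesions, on the underside of the cell, whereas the lysate includes Rho from everywhere. Strong local restraint could leave the total almost unchanged.

That is only a possibility on general grounds, since an overexpressed GAP might act throughout the cell. What happens has been measured in endothelial cells: DLC1 can essentially abolish thrombin-induced Rho activation at the basal membrane while bulk RhoA still activates efficiently. This rests on limited data, but it means a fully functional variant could be indistinguishable from a dead one on your blots. Better lysis or quantification would not help, and other whole-cell assays probably share the weakness.

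I would not proceed with the pull-down as the grading assay. Measure the basal pool by TIRF microscopy with the Rho relocation sensor dT-2xrGBD, normalizing each cell to its prestimulus intensity and comparing constructs at about two minutes. Start with a small pilot of the reference constructs, and move to the eight variants once wild type clearly suppresses the rise seen with both GFP and R677E.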